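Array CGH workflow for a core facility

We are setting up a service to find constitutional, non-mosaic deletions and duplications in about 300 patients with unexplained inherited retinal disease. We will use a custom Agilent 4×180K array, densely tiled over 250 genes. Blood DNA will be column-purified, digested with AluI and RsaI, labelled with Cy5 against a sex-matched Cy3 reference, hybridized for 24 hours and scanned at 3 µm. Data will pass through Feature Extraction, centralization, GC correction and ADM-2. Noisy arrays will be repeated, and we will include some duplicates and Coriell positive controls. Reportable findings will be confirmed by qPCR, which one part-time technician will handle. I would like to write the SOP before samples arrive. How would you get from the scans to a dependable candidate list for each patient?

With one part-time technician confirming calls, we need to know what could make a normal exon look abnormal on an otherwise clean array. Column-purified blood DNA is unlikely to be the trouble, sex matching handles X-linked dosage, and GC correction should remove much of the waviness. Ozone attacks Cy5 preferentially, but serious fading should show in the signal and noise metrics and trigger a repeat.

Some shallow waves will remain, so how will ADM-2 rank them against a real exon-sized change? Its score scales roughly with mean shift times the square root of probe number. Forty probes drifting by 0.35 therefore score about twice as high as three fully duplicated probes. Tightening the threshold to spare our technician could remove the duplication and keep the wave. Since our variants are non-mosaic, we can instead ask whether individual probes approach +0.58 or −1.

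We should call permissively and then filter on height. First, run ADM-2 at threshold 6 with Fuzzy Zero off. Keep intervals with two or more probes and an absolute mean above 0.3. Next, require a third of the probes, and two in three-probe calls, to reach +0.5 or −0.8, relaxing these starting values if known small variants fail. Finally, have two readers inspect every profile, including uncalled targets, and send likely and possible candidates to qPCR.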